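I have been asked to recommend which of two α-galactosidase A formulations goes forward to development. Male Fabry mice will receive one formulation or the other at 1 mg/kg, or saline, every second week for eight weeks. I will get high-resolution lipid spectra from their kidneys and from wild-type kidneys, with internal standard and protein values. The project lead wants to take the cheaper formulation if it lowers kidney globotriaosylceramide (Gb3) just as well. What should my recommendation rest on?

The natural move is to compare total Gb3 and let price settle a tie. But a tie would not show equivalence. In these kidneys the enzyme lowers non-hydroxylated Gb3, while forms with one or two extra hydroxyls stay essentially unchanged, for unknown reasons. I should expect about half the total to remain, and that fixed material pulls the ratio between formulations toward one.

So I need three sums per mouse, for zero, one and two extra hydroxyls, each hydroxyl adding 15.9949 Da. I will quantify against the internal standard, divide by protein, and express each class and the total as a percentage of saline controls. Wild-type kidney will show the normal baseline. I also want each class's share of the remainder, since plenty of leftover non-hydroxylated Gb3 would send me to dose and delivery.

If the hydroxylated pool is large and unmoved, I will first try comparing the formulations on the non-hydroxylated sum, beside the total, although better separation is unproven. I will not recommend the cheaper one as equally effective on matching totals alone.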